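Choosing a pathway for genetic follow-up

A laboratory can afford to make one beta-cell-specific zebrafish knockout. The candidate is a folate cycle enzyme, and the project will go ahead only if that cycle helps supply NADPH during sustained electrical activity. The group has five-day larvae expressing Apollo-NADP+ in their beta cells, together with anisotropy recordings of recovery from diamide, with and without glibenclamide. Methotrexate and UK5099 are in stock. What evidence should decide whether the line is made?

Base the decision on the recovery plateau after eight hours of stress, with methotrexate present for only the last hour. Adding both drugs together could lead you to cancel a sound project. Stress appears to enlarge the NADP+ pool and recruit folate cycling to reduce it. Brief methotrexate leaves the extra NADP+ oxidised, which lowers anisotropy. Prolonged methotrexate can also inhibit NAD kinase, so that extra NADP+ may never form. Shortening the stress risks missing the adaptation altogether.

1. Treat larvae with 20 µM glibenclamide for eight hours, staggering them to match their imaging times.
2. At hour seven, add 50 µM methotrexate or vehicle.
3. Include unstressed controls, an eight-hour methotrexate co-treatment, and a final-hour 200 µM UK5099 control for slowed recovery. Use 10 to 15 fish per group, and estimate the effect size in a pilot.
4. Record five minutes of baseline, five in 10 mM diamide and ten of washout. Confirm that oxidation levels off in your mount and that unstressed fish recover in about five minutes.
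5. Fit each phase separately, without forcing a return to baseline. With r as anisotropy, calculate the plateau shift as r(20 min) − r(5 min). Take half-time as the time to half of each fish's own recovery.
6. Compare absolute baselines and the depth and speed of the diamide drop across groups. Check that an unresponsive sensor variant stays flat.

Expect stress to lengthen the half-time and UK5099 to lengthen it further. The folate contribution appears instead as a plateau below baseline after one-hour methotrexate, with a half-time similar to stressed vehicle controls. The deficit should be absent in co-treated and unstressed fish.

That pattern supports making the knockout, although the evidence is pharmacological. Seek confirmation with LY345899, which has support in cultured beta cells, and measure NADP pools before asserting the NAD kinase explanation.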